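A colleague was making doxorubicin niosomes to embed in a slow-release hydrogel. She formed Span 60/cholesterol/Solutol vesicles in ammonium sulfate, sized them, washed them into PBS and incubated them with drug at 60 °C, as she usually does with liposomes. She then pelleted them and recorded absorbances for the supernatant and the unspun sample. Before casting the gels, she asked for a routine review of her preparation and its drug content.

Her assay is reasonable, but her loading conditions probably left most of the drug outside. These membranes need no warming, which apparently runs down the gradient responsible for accumulation. She should move fresh vesicles into 0.1 M Tris, pH 9.0, and immediately give them about 60 minutes with doxorubicin, unheated and shielded from light. The buffer change alone is worth roughly twofold. A batch hydrated in Tris will show how much is taken up regardless of the gradient. Since support for these conditions is modest, she should assay both preparations before casting.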